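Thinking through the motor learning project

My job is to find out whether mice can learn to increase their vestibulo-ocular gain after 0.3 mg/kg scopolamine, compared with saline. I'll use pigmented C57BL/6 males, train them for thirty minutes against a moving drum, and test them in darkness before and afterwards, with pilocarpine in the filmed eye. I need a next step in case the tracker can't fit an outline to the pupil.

The obvious worry is poor contrast between pupil and iris, but that is chiefly a trouble with albinos, and these mice are pigmented.

More to the point, my measurement relies on activating a receptor that my manipulation inactivates. In that arrangement, the measuring aid fails selectively in the treated animals. Any substitute aimed at the same target inherits the weakness, so the useful move is to find another route to the same result.

The target here is the muscarinic receptor of the iris sphincter. With scopolamine on it, pilocarpine will leave the pupil oversized, and neither carbachol nor a stronger solution escapes the competition. Bad fits could bury a real gain increase, and I might report that the drug prevents learning when I had simply failed to measure it.

The other route is the dilator, which runs on noradrenaline. I'll suppress that drive by supplementing pilocarpine with brimonidine 0.2%/timolol 0.5%. The support is practical experience, so I'll first try it in scopolamine-treated mice through a complete training run. I'll begin with 1–2 μL at injection, add 1–2 μL of 2% pilocarpine five minutes on, blot each, and test 15 minutes later. I'll watch for sleepiness and cooling, and trim the dose as far as tracking allows. The saline learners will get exactly the same two drops.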